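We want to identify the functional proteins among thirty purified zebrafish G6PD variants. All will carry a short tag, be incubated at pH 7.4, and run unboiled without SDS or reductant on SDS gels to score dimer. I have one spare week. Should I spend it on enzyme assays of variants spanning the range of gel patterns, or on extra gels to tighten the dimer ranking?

Your ranking uses a milestone on the way to function as though it were the destination. Failures beyond that milestone go unseen, so the estimate runs high, and repetition only makes it more precise. Growers meet this with black pepper embryos, which form plantlets readily on sucrose but often die once potted. More flask counts would never reveal the losses.

For you, dimer formation is the milestone, and inactive variants could head the list. That can happen with human G6PD, whose active form separates into about 70% monomer on such gels. Severe variants with weakened structural NADP+ binding can linger as a slower dimer, probably a deformed one. Even the human findings differ between labs, so for zebrafish I can only suspect it.

Spend the week on assays. On your planned gels, quantify every dimer-region band separately as a fraction of the lane's monomer plus dimer. Then measure specific activity for wild type, several variants rich in the slowest band, and several that look normal. If the human pattern carries over, the slow-dimer group should have low activity. In that case, score that excess as a defect, and assay the remaining candidates before calling them functional.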